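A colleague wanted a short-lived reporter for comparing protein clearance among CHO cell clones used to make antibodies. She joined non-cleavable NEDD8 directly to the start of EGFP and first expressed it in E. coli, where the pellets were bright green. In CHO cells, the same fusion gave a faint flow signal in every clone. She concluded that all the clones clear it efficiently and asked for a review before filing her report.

The faint signal cannot yet be credited to clearance. Joining NEDD8 directly to GFP's N-terminus suppresses most of its fluorescence in mammalian cells, so a clone full of reporter could look much like one that destroys it. Poor folding or chromophore maturation is suspected but unproven. The green pellets offer no reassurance, because this fusion is bright in bacteria. She should repeat the work as follows.

1. Rebuild the reporter with an eight-residue spacer between the domains. This is the change that matters most, since it can restore fluorescence while leaving degradation fast. A lysine in the spacer is no reason to reject it. Support is limited to one spacer with EGFP in a mouse line, so she should try two candidates in CHO cells.

2. Keep precursor glycines 76 through 78 mutated to alanine, and blot for GFP with and without inhibitor. The fusion runs near 36 kDa and free GFP near 28 kDa. An intact band does not prove fluorescence, and traces of free GFP could explain her present signal.

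3. Drive up the protein with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Blocking only the proteasome or autophagy gives a smaller increase to work with.

4. Analyze matched samples by flow and by blotting within the linear range. Calculate brightness as (treated minus untreated mean fluorescence) divided by (treated minus untreated band intensity). Do the same for a destabilized GFP known to fluoresce, loaded on the same blot. A severalfold shortfall calls for another spacer or for comparing the clones by blot.

5. Blot a cycloheximide chase to confirm that the new fusion is still short-lived, taking about half an hour as a rough reference for the half-life.

6. Verify any unchanged flow signal by blot, particularly with autophagy inhibitors, because the spaced design's fluorescence response is established only for E1 inhibition.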